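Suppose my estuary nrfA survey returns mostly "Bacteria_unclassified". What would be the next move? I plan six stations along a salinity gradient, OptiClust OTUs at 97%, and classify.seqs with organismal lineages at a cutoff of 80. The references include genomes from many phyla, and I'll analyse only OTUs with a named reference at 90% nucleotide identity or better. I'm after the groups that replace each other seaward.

Best answer: People will blame a lack of close references, but your identity filter guarantees one for every OTU.

Having relatives is different from having relatives that share a name. When a gene's phylogeny crosses taxonomic boundaries, a query can sit among references with conflicting labels. Each bootstrap round may then choose a different one, and none reaches the threshold.

That is probably what would be happening, since nrfA has at least eighteen clades and some span several phyla. Freshwater and marine clades could both vanish into the unclassified bin, making your summary understate the turnover.

Change the labels first. Plain lineages can leave many nrfA OTUs at Bacteria, whereas a clade prefix on each rank allows votes for different phyla to support one clade. Assign reference copies individually on a protein tree, and write `CladeX_Bacteria;CladeX_Phylum;` through to genus. Keep OptiClust, because greedy clustering can coarsen the names further. Rerun with the same sequences and cutoff, which should assign more OTUs to clades if labelling was the obstacle. Then test cutoffs from 50 upward on held-out references, and plot salinity against each clade with its deepest supported taxon.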